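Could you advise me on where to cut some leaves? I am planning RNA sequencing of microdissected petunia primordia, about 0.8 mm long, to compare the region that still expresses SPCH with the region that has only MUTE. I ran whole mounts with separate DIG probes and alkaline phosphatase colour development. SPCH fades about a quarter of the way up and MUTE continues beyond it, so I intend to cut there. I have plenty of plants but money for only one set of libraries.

Choose the cut from a tyramide fluorescence map before paying for libraries. Colour development can leave scattered SPCH cells invisible, so your supposed MUTE-only piece might contain the very cells you mean to exclude. The evidence is too limited to predict this for petunia, so check directly.

1. Hybridize a dozen or more primordia of your dissection size per gene. Your separate DIG probes are fine for this regional question.
2. Wash stringently, quench with peroxide and block. Use mouse anti-DIG, then peroxidase-linked goat anti-mouse, washing each out.
3. Deposit Alexa Fluor 488 tyramide, titrated to leave sense samples unlabelled.
4. Give the tissue two days in ClearSee with 1% Calcofluor White, then take confocal stacks, including all the blade above your proposed cut.
5. Mark epidermal cells containing granular clusters and express their positions as fractions of leaf length.

If MUTE consistently extends past the last SPCH cells, cut above those cells. If the two intermingle to the tip, no cut will separate them. In that case, map another stage or frame the experiment as base versus tip.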